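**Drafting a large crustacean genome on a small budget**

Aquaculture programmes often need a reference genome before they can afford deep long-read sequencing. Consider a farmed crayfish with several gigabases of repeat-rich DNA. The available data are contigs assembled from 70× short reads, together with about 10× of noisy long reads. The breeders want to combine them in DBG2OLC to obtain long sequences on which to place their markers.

The contigs serve as anchors for recognising overlaps, so their uniqueness matters more than their quantity. Excess depth usually signals a collapsed repeat, which ties together reads from different loci. Very low depth often signals error, and very short contigs anchor poorly. Supplying them all can therefore shrink and fragment the assembly.

Begin by graphing depth against length for the unscaffolded contigs. The longest form a band around the single-copy depth, D. Select contigs exceeding about 300 bp with depths from 0.5D to 1.5D, and refine those limits by eye. For heterozygous stock, also try a lower minimum, since separately assembled alleles lie near 0.5D.

This selection may eliminate the great majority of contigs and approaching half of their sequence. Even so, the final assembly can gain in both span and continuity, because omitted regions enter through the long reads.

No typical gain has been established. Assemble the selected and complete sets with the same parameters, specifying `LD 0` for each, and compare N50 alongside total length. Use BUSCO and remapped short reads to look for duplication and misjoins.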